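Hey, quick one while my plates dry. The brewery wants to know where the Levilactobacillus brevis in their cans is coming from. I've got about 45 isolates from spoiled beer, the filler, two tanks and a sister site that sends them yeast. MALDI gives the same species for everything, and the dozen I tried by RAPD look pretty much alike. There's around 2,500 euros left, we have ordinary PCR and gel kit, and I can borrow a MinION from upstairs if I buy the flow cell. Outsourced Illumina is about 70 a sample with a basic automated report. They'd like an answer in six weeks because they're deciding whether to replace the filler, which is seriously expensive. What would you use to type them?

I'd send about 30 isolates for Illumina and compare them by SNPs. All 45 would cost 3,150 euros, while 30 leaves you 400 for extraction, shipping and follow-ups.

1. Pick roughly ten from beer, eight from the filler, six from the tanks and six from the sister site, spread across dates and sampling points. Freeze all 45.

2. Ask for at least 50x coverage, raw reads and delivery within three weeks. The automated report probably won't compare isolates. If you extract the DNA, start with 20 mg/ml lysozyme for an hour at 37°C.

3. In Galaxy, assemble a beer isolate with Shovill as your reference, then run Snippy, snippy-core and snp-dists. There's no established cutoff, so look for groups within a few to a few tens of SNPs, well separated from the rest.

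4. See where the beer strain turns up. A match only at the filler makes that the likely source. Matches in the tanks or sister site suggest an upstream source that would contaminate a new filler too, with the yeast as prime suspect if the sister site matches. If nothing matches, sample more widely.

Typing won't prove direction, since contaminated beer also seeds the filler. While you wait, culture incoming yeast, beer at the filler inlet and cans from the same batch, over at least three runs. Filter 250 to 500 ml of beer and incubate anaerobically on MRS or NBB at 28°C for a week, with enrichments alongside. Repeatedly clean inlet beer and positive cans is your strongest evidence against the filler. Even then, I'd try a strip-down, new seals and a deep clean before replacing it.

The MinION is better if Illumina can't meet the deadline and someone upstairs can help with analysis. One R10.4.1 flow cell with 96-sample barcoding should cover all 45 for roughly 2,000 euros, but use super-accuracy basecalling and watch for false SNPs at methylated sites.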